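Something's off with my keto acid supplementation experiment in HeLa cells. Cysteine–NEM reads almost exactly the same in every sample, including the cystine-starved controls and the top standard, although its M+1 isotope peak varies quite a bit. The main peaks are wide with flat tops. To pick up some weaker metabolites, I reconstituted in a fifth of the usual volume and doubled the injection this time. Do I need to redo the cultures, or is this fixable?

This is very likely fixable without new cultures, provided you have some extract left. You loaded about ten times your usual amount, and flat tops with identical readings point to detector saturation. The M+1 peak is only about a tenth as intense, so it can still show differences that the main peak has lost.

Dilute an aliquot of a starved control, your highest expected sample and the top standard 5-fold and 25-fold in reconstitution solvent, then inject your usual volume. The 5-fold dilution restores your normal load. If the peaks sharpen, the starved control drops and the two dilutions differ about fivefold in area, rerun the set with standards and blanks at whichever dilution is within range. If the top is still flat, dilute further. Any internal standard already present gets diluted too, so check that it stays measurable.

Column overload or too much strong injection solvent could also be broadening the peaks. The smaller load should help with both, as will matching the solvent to your starting mobile phase. Cysteine–NEM forms two diastereomers, so a remaining doublet can be normal; integrate both consistently.

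If there is no extract left, you may be able to quantify from M+1 in the existing files, using the M+1 signal of your standards for calibration. Check that this curve is linear across the sample range and that the peaks are not clipped too. This won't correct saturation in the ion source, and it isn't valid if you used a tracer that contributes to M+1. I would only repeat the cultures for this if both routes fail.

Even within range, cysteine–NEM can hide a fall in free cysteine, because NEM also draws out cysteine reversibly bound to pyruvate and possibly other keto acids. If you need the free pool, extract new wells without NEM and compare cysteine's stable triose phosphate conjugates (m/z 194.048) as relative surrogates. Check that they track medium cystine in HeLa and that your treatment leaves triose phosphates unchanged.

Keep the concentrated run for the weak metabolites, though be cautious about anything eluting alongside the overloaded peaks, where ion suppression is likely. Next time, set aside a few microlitres for dilution and run both strengths, with the dilute set first and a blank after the top standard to check carryover.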